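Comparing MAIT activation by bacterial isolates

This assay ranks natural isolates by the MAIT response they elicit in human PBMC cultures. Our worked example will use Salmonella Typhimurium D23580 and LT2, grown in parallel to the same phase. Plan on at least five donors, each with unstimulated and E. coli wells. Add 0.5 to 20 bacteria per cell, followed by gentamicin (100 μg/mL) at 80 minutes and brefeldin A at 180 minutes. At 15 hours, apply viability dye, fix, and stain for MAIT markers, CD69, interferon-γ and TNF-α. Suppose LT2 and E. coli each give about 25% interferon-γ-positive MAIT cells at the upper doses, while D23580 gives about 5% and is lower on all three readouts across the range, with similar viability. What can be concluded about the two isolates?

MAIT cells respond to bacterial riboflavin-pathway metabolites presented on MR1, with help from cytokines released by antigen-presenting cells. Gentamicin stops extracellular growth, and brefeldin A retains cytokines for staining. The readout is thus the overall response to an isolate, encompassing uptake, ligand supply and presentation.

Could D23580 simply have reached too few presenting cells? A modest shortfall in uptake would shift the dose curve, and adding bacteria should then close the gap. Here it persists across a fortyfold range, even at the upper doses. Monocytes also readily engulf Salmonella, and soluble ligand can be presented by uninfected cells, so unequal infection is an unlikely explanation and would not alter the ranking.

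D23580 is therefore a substantially weaker MAIT stimulus than LT2, giving roughly one fifth as many interferon-γ-positive cells at the upper doses, while LT2 matches E. coli. Lower CD69 and TNF-α indicate a general reduction in activation, and similar viability argues against cell killing. Identifying the mechanism would be a separate experiment.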